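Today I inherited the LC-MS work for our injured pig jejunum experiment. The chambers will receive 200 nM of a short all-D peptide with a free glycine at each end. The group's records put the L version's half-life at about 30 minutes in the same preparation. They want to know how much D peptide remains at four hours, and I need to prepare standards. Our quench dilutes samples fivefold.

I can't center the standards near 200 nM. Glycine is achiral, so making the peptide all-D left both terminal residues unchanged, and peptidases may still remove them.

I'll provisionally double the L half-life to 60 minutes. The fraction remaining is 2^(−t/half-life), so 240 minutes leaves about 6%. That means 12.5 nM in the bath and 2.5 nM in the vial. Allowing half-lives of 30 to 120 minutes gives about 0.4% to 25%. I'll therefore cover bath concentrations of 0.5 to 250 nM and test whether the lowest standard is measurable after dilution.

My acquisition list needs products shortened at either end and at both, because the L version's main fragment may be minor for the D version.

The doubling rests on little evidence, and other labs' findings are mixed. I'll check it with a pilot sampled at 0, 20, 40, 60, 90 and 120 minutes. If ln(concentration) against time is straight, the half-life is −0.693/slope. I also want to see fragments rising, since uptake or adsorption could mimic digestion.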